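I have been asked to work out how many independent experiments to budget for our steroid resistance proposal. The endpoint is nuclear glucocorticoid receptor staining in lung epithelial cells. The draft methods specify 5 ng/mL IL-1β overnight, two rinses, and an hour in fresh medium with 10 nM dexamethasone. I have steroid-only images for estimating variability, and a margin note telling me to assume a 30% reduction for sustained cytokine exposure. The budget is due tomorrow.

Before calculating anything, I need to know whether that reduction belongs to our schedule. "Sustained" can mean that the cytokine was present overnight and throughout the steroid hour, which is the condition where I should expect to lose about 30%. Our rinses remove it. Inhibition seems to require ongoing signaling as well as prior exposure, so the draft protocol should give close to the steroid-only signal.

For a paired design with 80% power at a two-sided 5% level, n is roughly 8 × (SD of paired differences / expected difference)², with an upward correction for small samples. Even halving the effect quadruples that estimate, and an effect near zero defeats any budget we could request.

I will therefore amend the methods to include 5 ng/mL IL-1β with the dexamethasone, and only then use a difference of 30 percentage points. Because that size has narrow support, I will also budget a pilot with cytokine before, during, in both phases and in neither. It will check the effect in our cells and supply the paired SD.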